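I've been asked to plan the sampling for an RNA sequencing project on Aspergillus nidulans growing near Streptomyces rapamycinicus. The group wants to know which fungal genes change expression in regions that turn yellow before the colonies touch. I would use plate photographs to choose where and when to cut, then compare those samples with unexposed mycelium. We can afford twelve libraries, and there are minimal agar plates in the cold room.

I should grow these cultures on nutrient-free agar, with a separate food plug for each partner. My sampling depends on seeing the yellow. It stands out in thin mycelium there, but seems much harder to pick out in dense growth on minimal plates, where I might overlook responding tissue.

The base will contain only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre of agar. I'll fill opposing 15 mm wells with supplemented Aspergillus minimal agar and M79 agar. These get 1 µL each of fungal spores (5 × 10⁶/mL) and bacterial spores (5 × 10⁸/mL), respectively, followed by seven days at 30°C with daily inspection.

My unexposed samples must come from fungus-only plates of identical construction, or I would confuse starvation with induction. Thin growth won't yield much RNA, so I'll pour extra plates for pooling.

I'll make six libraries from yellow margins cut before contact, and six from control margins of the same age and position.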